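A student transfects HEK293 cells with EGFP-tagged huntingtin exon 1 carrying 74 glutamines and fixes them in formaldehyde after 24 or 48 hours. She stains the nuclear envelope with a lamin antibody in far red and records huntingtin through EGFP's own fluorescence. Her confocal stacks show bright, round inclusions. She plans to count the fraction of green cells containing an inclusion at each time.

**When can staining distort a huntingtin inclusion count?**

It can when detection relies on one antibody. Epitope availability appears to differ between rim and core, so one clone may outline or miss inclusions that another fills. Such counts need a co-stain against a different epitope.

**Does that concern apply here?**

No. Her huntingtin signal comes directly from EGFP and requires no antibody binding. The lamin antibody only marks nuclei.

**How should she proceed?**

She should count as planned, dividing inclusion-bearing green cells by all green cells, with identical settings and criteria at both times.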